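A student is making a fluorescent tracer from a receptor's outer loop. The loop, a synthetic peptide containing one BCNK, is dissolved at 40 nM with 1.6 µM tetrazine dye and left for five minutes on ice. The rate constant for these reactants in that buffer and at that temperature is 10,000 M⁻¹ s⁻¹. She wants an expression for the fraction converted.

The peptide is free in solution. On living cells, labeling can slow after an early burst, leaving around 20% tagged and requiring a brightness-calibrated reference. Findings on that differ, so check it whenever cells are involved.

Here, every peptide encounters the same fortyfold dye excess. The unreacted concentration U therefore obeys dU/dt = −k[dye]U. Integrating gives U/U₀ = exp(−k[dye]t), so the converted fraction is 1 − exp(−k[dye]t). Since k[dye]t = 10,000 × 1.6 × 10⁻⁶ × 300 = 4.8, she can expect about 99% conversion, with no correction.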